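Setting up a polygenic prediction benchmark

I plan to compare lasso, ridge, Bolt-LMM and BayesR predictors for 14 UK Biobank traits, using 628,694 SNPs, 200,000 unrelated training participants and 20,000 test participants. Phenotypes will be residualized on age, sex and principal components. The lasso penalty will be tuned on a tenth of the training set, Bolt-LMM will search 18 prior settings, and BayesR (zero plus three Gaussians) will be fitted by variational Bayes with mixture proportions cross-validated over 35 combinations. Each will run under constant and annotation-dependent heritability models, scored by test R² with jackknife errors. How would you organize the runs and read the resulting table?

The methods get different amounts of tuning, with 35 settings for BayesR and 18 for Bolt-LMM, which might seem to favour the larger search. That would inflate accuracy if settings were chosen on the test participants. Yours are chosen within the training set, so a lucky choice earns no unfair credit at testing, and the comparison stands.

Organize the work as 14 traits by four methods by two heritability models, giving 112 final fits. Fix the SNPs, residualized phenotypes and validation splits throughout. For each trait, estimate per-SNP heritabilities from training data, tune each method separately under each model, refit on all 200,000 people, and score the test set once. Run one trait first to establish memory and time requirements.

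Give the table one row per trait and four pairs of columns. Read within pairs for the effect of the heritability model, then between methods under the same model for the effect of the prior's shape and fitting procedure. Jackknife the differences directly, because predictions in the same people are correlated, and overlapping individual error bars can hide a clear improvement.

Summarize the mean absolute and relative gains and how many traits improve, remembering that relative gains are noisy when R² is low. Annotation-dependent models will probably help modestly across methods, with BayesR and Bolt-LMM close together near the top and ridge trailing most on traits with large-effect loci.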